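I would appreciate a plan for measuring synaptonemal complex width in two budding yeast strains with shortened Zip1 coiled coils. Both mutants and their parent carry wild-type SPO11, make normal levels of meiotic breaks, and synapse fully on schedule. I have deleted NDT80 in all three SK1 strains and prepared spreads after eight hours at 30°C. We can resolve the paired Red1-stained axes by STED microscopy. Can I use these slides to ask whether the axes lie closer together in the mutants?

The standard way to collect pachytene nuclei is ndt80 arrest, and its weakness is that it gives defective cells time to catch up. With spo11 hypomorphs, a long block can restore synapsis very unevenly, probably through additional breaks. Ranking those alleles calls for NDT80 cultures staged by Red1.

Your strains already make normal breaks and complete synapsis on time. There is no shortfall for the arrest to conceal, so use the slides you have.

1. Code the slides and image them with identical settings.
2. Choose well-spread, fully synapsed nuclei, avoiding polycomplexes and twisted or overlapping segments.
3. Draw intensity profiles perpendicular to the paired axes, and measure the distance between the two Red1 peaks.
4. Average the distances within each nucleus and then within each culture.
5. Repeat with independent cultures, and report each mutant's difference from the parent with a confidence interval.

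Prepare the three strains side by side each time, because spreading can affect dimensions. A consistently smaller distance supports a narrower complex in the mutants.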